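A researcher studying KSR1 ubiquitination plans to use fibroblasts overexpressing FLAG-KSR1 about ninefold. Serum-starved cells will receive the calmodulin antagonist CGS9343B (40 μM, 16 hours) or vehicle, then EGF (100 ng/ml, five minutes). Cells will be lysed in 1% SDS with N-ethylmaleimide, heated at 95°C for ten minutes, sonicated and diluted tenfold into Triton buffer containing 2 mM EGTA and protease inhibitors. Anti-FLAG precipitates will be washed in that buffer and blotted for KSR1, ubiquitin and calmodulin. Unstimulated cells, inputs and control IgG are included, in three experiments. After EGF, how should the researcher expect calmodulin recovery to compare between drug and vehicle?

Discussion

The starting point is what calmodulin would need to do to reach the final blot. In living cells it can associate with KSR1 in a calcium-dependent, noncovalent manner, and an antagonist could weaken that association. This would suggest lower recovery with drug, provided that the complex present at lysis survived until the beads were eluted.

Here the complex first meets 1% SDS and ten minutes at 95°C. That treatment is chosen in ubiquitination experiments precisely because it unfolds the target and strips away its partners. Covalently attached ubiquitin remains, protected from deubiquitinases by denaturation and N-ethylmaleimide, and the short FLAG epitope is still recognised after dilution. Calmodulin is released into solution in both drug and vehicle samples.

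The next question is whether it could bind again. Calmodulin is unusually heat tolerant and may refold once Triton takes up the SDS. However, the lysate has now been diluted tenfold, and 2 mM EGTA with no added calcium keeps calmodulin in its calcium-free form throughout capture and washing. Appreciable rebinding is therefore unlikely, and any that occurred would reflect conditions in the tube. Nor is there an evident covalent route to recovery, since no crosslinker is used and mammalian calmodulin has no cysteine with which to form a disulfide.

Finally, ninefold overexpression supplies more bait, and EGF may change how much complex exists before lysis, but neither makes that complex resistant to hot detergent. Calmodulin should remain in the unbound supernatant. It should be detectable in the inputs, while any faint band in the precipitates would probably resemble the control IgG background.

The researcher should therefore expect, with high confidence, no specific calmodulin recovery with either drug or vehicle after EGF, and hence no meaningful difference between them. The same applies to unstimulated cells. The preparation remains suitable for comparing KSR1 ubiquitination, but its blank calmodulin lanes will say nothing about whether CGS9343B disrupted binding inside the cells.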